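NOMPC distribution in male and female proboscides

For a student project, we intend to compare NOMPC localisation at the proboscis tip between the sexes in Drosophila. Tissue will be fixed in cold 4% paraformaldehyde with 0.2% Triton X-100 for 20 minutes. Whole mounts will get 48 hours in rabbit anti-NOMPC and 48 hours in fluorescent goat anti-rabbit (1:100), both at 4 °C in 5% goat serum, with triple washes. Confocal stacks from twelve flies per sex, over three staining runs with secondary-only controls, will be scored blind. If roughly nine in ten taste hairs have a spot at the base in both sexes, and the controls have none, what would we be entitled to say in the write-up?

A labellar taste hair has a mechanosensory neuron whose dendrite ends at the hair base. NOMPC is a mechanotransduction channel that concentrates at such dendritic tips, so a discrete basal spot is anatomically the expected pattern.

The first question is whether something else could produce it. Cuticular sockets can autofluoresce or trap secondary antibody, but either effect would appear in secondary-only controls imaged with the same settings. Those controls cannot exclude off-target binding by the primary antibody. Such binding would, however, have to reproduce the expected location in most hairs across three runs, making it the less likely explanation, particularly if the signal is a compact spot rather than a ring around the socket. Staining nompC mutant or knockdown tissue would establish specificity, while describing the signal as immunoreactivity is sufficient for this project.

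The second question is access, because cuticle restricts antibody penetration in whole mounts. A serious barrier would give sparse staining or labelling confined to cut edges. Detection at nine in ten hairs shows that permeabilisation and the long incubations were largely adequate. Limited access or imaging depth could still account for the remaining tenth, so those hairs should not be described as lacking NOMPC.

The write-up could state that NOMPC immunoreactivity was detected at the base of approximately 90% of scored taste hairs in both males and females, was absent from secondary-only controls, and showed no evident sex difference in location or frequency. Proportions should be reported per fly, with twelve flies per sex. The pattern is consistent with NOMPC in the hairs' mechanosensory neurons in both sexes. It does not by itself establish the identity of the labelled cells, equal amounts of protein or equal touch sensitivity, and small sex differences remain possible.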